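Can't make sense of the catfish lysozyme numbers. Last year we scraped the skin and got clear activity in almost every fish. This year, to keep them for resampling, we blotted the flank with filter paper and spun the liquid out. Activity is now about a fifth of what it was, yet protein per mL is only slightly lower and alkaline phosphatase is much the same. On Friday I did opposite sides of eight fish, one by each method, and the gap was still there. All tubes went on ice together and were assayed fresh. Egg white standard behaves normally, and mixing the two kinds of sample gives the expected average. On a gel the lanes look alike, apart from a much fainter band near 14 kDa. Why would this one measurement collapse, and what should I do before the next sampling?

The filter paper is most likely retaining your lysozyme. It is usually positively charged and sticks to cellulose while most proteins pass through, which fits the faint 14 kDa band. Less likely, scraping releases extra lysozyme from damaged skin.

Before the next sampling, I would do this:

1. Split a clarified, scraped pool. Spin one aliquot through the paper at your usual liquid-to-paper ratio and another with no absorbent as the control. A large drop confirms binding, while no drop points to scraping. Include aliquots on medical wipe and gauze, since materials differ in which proteins they retain. If one recovers well, confirm it on weak and strong samples for every protein you measure, then switch. You may need separate materials for different assays.
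2. Soak the used paper for 15 minutes in cold assay buffer with 0.5 M NaCl, then spin. Salt suppresses the Micrococcus assay, so dilute or desalt the eluate and match the standards to it. If you consistently recover about 80% or more, you can keep the paper and add this step.
3. If recovery stays poor, collect mucus by gently rubbing the fish in a polythene bag with a fixed volume of saline, or by stroking the flank with a smooth plastic spatula. Both allow resampling, and I would choose this route if you are short of time.

If scraping proves to be the source, blotting may better reflect surface mucus, so keep it and assay more sample or read for longer.

Either way, avoid a correction factor between years, since the gap may vary between fish. Freeze any used papers you still have, as their lysozyme may be recoverable.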